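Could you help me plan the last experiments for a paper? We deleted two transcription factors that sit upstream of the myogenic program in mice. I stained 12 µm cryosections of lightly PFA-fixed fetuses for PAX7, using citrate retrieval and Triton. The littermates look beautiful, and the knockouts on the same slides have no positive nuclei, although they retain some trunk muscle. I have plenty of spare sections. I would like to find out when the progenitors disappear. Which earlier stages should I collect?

Use those spare sections before breeding more animals, because the progenitors may still be there. Your deletion could reduce PAX7 per cell, and a protocol adequate for littermates would then miss them, even on the same slide.

1. Take neighboring knockout sections containing trunk muscle and rehydrate them in PBS.
2. Give one your usual citrate treatment. Put another in **acetone at −20°C for 10 minutes and air-dry it for 10 minutes**. Give a third citrate followed by acetone. Include no-primary controls.
3. Block for 1–3 hours in 5% horse serum with 0.5% Triton. Apply primary overnight at 4°C and secondary for 45–60 minutes at room temperature.
4. Judge the treatments by specific nuclear signal in the knockout, then restain both genotypes with the best one.
5. Count per myosin-positive area, and examine MYOD and myogenin in case cells have differentiated.

Acetone can uncover faint PAX7, but the evidence is slim, so your own comparison matters. For now, say that you detected no positive cells with this protocol.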